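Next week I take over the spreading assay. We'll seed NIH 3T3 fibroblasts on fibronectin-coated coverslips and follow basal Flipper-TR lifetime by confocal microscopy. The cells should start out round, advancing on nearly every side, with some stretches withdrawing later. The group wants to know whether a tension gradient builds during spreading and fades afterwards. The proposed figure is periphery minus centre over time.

That curve could stay positive after protrusion ends. On glass, a rim of high lifetime occupies the outer 1–2 µm even with actin arrested. What I want is the longer decline, which in migrating cells covers more than 10 µm. Subtracting opposite sides won't help either, because in a round cell that can hide a real gradient.

I'll image every 10 minutes so the light is less likely to stall spreading, classify edges with a 0.2 µm/min cutoff, and draw photon-weighted inward profiles for advancing and withdrawing stretches.

If there is no rim, every pixel stays. If both have one and only advancing stretches keep dropping, I'll try a slope from about 3 to 10 µm. That range is a first guess, to be tuned against the profiles. If both keep dropping, I'll try reference cells given 20 µM Y-27632, 5 µM latrunculin B and 8 µM jasplakinolide for 30 minutes.

For early frames with no withdrawing edge to compare, I'll plot the outer 3 µm and the interior as separate time courses.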